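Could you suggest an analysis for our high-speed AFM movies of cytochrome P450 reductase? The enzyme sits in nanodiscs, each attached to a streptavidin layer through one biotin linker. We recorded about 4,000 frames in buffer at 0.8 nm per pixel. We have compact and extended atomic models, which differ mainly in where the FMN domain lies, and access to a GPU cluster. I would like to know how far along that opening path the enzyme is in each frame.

Above all, build your simulated reference images one scan line at a time, with the molecule in a slightly different pose on each line. A tethered nanodisc moves during scanning, leaving ragged edges. Static template matching weights all pixels equally, so those edges can outvote the FMN domain, even with a known tip and restricted tilt.

1. Run molecular dynamics from points along the opening path. Cluster snapshots, aiming for RMSD below 2 Å within states and above 3 Å between them. Keep thousands of snapshots.

2. Render clean images at 0.8 nm per pixel, randomizing position, plausible orientation, tip radius (1–3 nm), and half-angle (5–30°).

3. Give each a distorted partner, drawing a fresh Gaussian displacement from the initial pose for every line. Start with standard deviations of 0.9 nm laterally, 2.5° in tilt, and 5° in-plane, capped at 1.2 nm, 5°, and 10°. Add 0–0.3 nm white noise.

4. Adjust the jitter to cover your most ragged frames. Be generous, because distortion far beyond the training range can make about half the assignments wrong.

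5. Train a vision transformer with a state classifier and denoising decoder on min–max-scaled images. Minimize 100 × mean squared error against the clean image plus classification cross-entropy. Allow at least a million images and a few GPU-days.

6. Zero the background of your frames, then center, crop, scale, and classify them. Only then find orientation, fitting the assigned state's central structure to the denoised image.

Test on distorted images from held-out trajectories and merge confused states. Experimental support is thin, so check that denoising preserves shape, attention falls on the FMN domain, tilts are plausible, and populations match independent evidence. High entropy of the state probabilities, −Σp ln p, may indicate missing conformations, while distortion across the domain can cause confident errors. Mid-frame transitions and deformation by the tip are not modeled.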